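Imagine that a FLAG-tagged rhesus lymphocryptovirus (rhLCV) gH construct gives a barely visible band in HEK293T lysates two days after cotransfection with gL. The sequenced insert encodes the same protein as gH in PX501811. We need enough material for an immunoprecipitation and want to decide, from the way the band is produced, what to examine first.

A band requires a suitable coding sequence, delivery of DNA, production of protein, recovery and detection. A loss at any stage weakens the final signal, so each stage needs its own evidence.

The coding sequence is a concern when rhLCV gH comes from RefSeq NC_006146.1. That version differs in frame from PX501811 near residue 614 and is reported to express much less well. This insert matches PX501811, which excludes that discrepancy. The remaining stages give the usual troubleshooting order.

1. The plasmid must support expression. Confirm the promoter, start context and signal peptide, and check that the tag is in frame and will remain on the mature protein. Measure the DNA concentration and inspect its integrity on a gel.

2. The DNA must enter healthy cells. Transfect a parallel well with a fluorescent reporter. If few cells light up, correct the cell density, reagent or DNA-to-reagent ratio before going further.

3. gH relies on gL for efficient folding and transport. Verify the gL plasmid, then vary its amount while holding gH DNA constant and balancing total DNA with empty vector.

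4. The protein must reach the gel. Examine the cleared lysate and the pellet, along with the medium if the construct is soluble. Load comparable amounts of each fraction.

5. The blot must reveal what is loaded. Stain the membrane to confirm transfer, and include a known FLAG-tagged protein. If that control is also faint, attend to the antibody and substrate.

The reporter and the tagged control come first in practice, because between them they separate poor delivery from poor detection at little cost. Keep the present insert, and repeat the transfection with those two controls and a small gL titration.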